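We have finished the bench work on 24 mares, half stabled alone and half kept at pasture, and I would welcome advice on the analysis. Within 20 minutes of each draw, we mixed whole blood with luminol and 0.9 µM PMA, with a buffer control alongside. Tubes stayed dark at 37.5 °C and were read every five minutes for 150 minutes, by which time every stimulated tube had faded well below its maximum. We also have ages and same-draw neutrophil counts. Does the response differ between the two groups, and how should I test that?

You can analyse these recordings as they stand. Trouble arises with horses when a short run is copied from species that peak at 10–15 minutes, because equine blood under your conditions tends to peak at 50–60 minutes. You read for 150 minutes and every curve came down, so the peaks are in your data and the standard analysis applies.

1. Write down the primary test before comparing groups. Use the whole neutrophil-corrected curve, since raw readings, areas and curve models can lead to different conclusions.
2. Plot each mare's stimulated tube beside her buffer control. Look for failed stimulation, high background and transcription errors.
3. Divide every reading by the neutrophil count from that draw. Otherwise, a mare with more cells could appear to have more active ones.
4. Fit a mixed model with housing, time and their interaction as fixed effects, treating time as a factor or a smooth curve. Include a random intercept per mare and autoregressive errors, because neighbouring readings from one tube are correlated. Inspect the residuals, and consider a log transformation if their spread grows with the signal.
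5. Fit the model with and without age, using maximum likelihood, and compare AIC or BIC. Output per neutrophil appears to increase in older horses, which matters if your groups differ in age.
6. Present the estimated group curves and their difference with confidence intervals.
7. Add peak height and area as secondary summaries. For the area, average each adjacent pair of readings, multiply by five minutes and sum. The two summaries usually track each other closely, so their agreement is not independent confirmation.

Describe any effect as a difference in neutrophil oxidative response between the housing groups. Its link with stress in horses is still preliminary, and a claim about stress would need other evidence, such as behaviour or cortisol.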